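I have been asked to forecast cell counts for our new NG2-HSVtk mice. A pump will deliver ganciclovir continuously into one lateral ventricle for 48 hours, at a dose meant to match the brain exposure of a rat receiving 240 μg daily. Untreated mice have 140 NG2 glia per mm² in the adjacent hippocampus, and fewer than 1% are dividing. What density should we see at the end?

Ganciclovir kills dividing cells, but that 1% describes undisturbed tissue. NG2 glia divide to replace dead neighbors, apparently fast enough in rats to expose virtually all of them within two days. I should therefore forecast almost total loss, without shading it toward the resting rate. Multiplying baseline by a surviving fraction below 0.01 gives fewer than 1.4 cells per mm².

I am borrowing rat kinetics, and results are mixed between labs, so mice may differ. I will check by counting NG2/Olig2 double-positive cells on the infused side of a few pilot animals.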